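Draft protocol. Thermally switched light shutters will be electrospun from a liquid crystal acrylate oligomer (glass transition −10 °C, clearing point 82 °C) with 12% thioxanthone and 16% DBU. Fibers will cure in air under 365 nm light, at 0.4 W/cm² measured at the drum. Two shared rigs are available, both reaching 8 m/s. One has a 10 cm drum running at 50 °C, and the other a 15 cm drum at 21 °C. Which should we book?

Comments. Unequal diameters might suggest unequal drawing, but the surface speeds match, so that needn't decide it.

The rigs also differ in a variable that drives two opposing processes. Heat hastens the decay of order in a soft material, and also the chemistry that makes the order permanent. Counting only the decay can lead you to the wrong setting.

Here the mesogens relax until the acrylates gel. The cooler drum looks gentler, yet may leave them free for longer, giving dim shutters that you would put down to poor optical properties. In this chemistry, collection near 50 °C can give both sharper fibers and better alignment, probably through faster curing. The size of the gain is unknown, so confirm it as follows.

1. Book the first rig, and check that the drum surface is near 50 °C and the chamber near 26 °C.
2. Spin one mat there, and a second from the same solution with the drum unheated.
3. Wash both in dichloromethane to remove uncured material.
4. Examine shape by electron microscopy and alignment by polarized microscopy, and stay with the warm drum unless it proves worse.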